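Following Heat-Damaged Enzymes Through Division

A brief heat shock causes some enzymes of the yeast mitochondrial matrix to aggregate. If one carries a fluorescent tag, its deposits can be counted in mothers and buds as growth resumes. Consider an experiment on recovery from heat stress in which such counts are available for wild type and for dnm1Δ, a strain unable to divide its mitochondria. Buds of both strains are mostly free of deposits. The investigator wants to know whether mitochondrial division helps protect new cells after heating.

These counts cannot settle the question. Without Dnm1, continuing fusion builds nets that concentrate aggregates, which can conceal or even reverse a retention defect. Repeat the counts in dnm1Δ fzo1Δ, deleting DNM1 first and confirming that its mitochondria stay tubular. Include dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, to probe residual clustering through the matrix. Slower clustering and more deposit-bearing buds than in wild type implicate fission and fusion jointly, since both are absent. This reasoning rests on one model protein, so check in dnm1Δ whether heat-induced deposits also gather in nets.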